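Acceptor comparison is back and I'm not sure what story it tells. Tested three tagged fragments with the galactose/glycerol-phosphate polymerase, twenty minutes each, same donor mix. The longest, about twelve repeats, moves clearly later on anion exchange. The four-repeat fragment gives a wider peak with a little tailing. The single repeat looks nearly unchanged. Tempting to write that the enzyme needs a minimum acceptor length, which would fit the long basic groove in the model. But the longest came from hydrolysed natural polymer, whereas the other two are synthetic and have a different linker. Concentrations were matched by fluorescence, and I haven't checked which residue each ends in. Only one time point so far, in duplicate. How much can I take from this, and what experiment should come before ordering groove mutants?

You can only say the natural fragment is extended, but the others may be too. On short chains, galactose shortens retention and glycerol-phosphate lengthens it, so several added repeats can barely move the peak. Length is also confounded with linker and terminal residue. I'd hold the mutants and work through these in order.

1. Run all three reactions beside their unreacted acceptors on a 25% polyacrylamide gel and image fluorescence. A new ladder or smear means extension.
2. Check the ends by mass spectrometry and single-donor reactions. Each fragment should accept only the donor it needs next. Hydrolysis can leave terminal phosphates that block extension, so try phosphatase too.
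3. Compare lengths from one source. Fractionate the hydrolysate into roughly two, four and twelve repeats with matching tags and ends, or enzymatically extend your synthetic four-repeat fragment.
4. Sample at 5, 20 and 60 minutes and overnight, measuring starting acceptor loss by gel. Include tenfold more short acceptor, as weak binding can mimic a minimum length.

If longer still wins, order the mutants.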